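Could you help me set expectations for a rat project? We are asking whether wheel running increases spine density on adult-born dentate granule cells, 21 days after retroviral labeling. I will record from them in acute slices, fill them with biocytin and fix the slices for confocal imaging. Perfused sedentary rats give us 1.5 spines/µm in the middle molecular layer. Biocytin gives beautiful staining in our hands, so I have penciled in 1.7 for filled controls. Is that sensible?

I would pencil in about 0.8. Immature granule cells that are patched, filled and fixed in slices can show nearly half their spine density missing, even with excellent staining. New spines may retract, though the cause is unproven. The spine gains known from sliced CA1 concern unpatched neurons of another type and should not guide your estimate.

1. Confirm that your perfused baseline matches the recorded cells in age and dendritic layer.
2. Multiply it by 0.56, giving 1.5 × 0.56 = 0.84 spines/µm. Sampling uncertainty alone allows factors of roughly 0.4 to 0.75, or about 0.6 to 1.1 spines/µm. The factor rests on thin evidence from mice and ice-cold choline cutting solution, so it is only a provisional guess for rats and needs wider margins.
3. Run a pilot with both preparations. Divide mean filled density by mean perfused density, and use that factor from then on. Hold time since slicing, filling duration and fixation constant.
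4. Image labeled cells that you did not patch in those same slices. If they fall below the perfused value, suspect slice preparation or fixation. If filled cells fall further, suspect patching or filling as well.
5. Compare runners with sedentary rats within one preparation, and never pool filled and perfused densities. Check whether the ratio between groups agrees across preparations. The drop appears roughly proportional, so a 30% gain would be 0.45 spines/µm after perfusion but only about 0.25 in fills. Calculate your sample size from the smaller difference.
6. Check detection separately by using the same marker at comparable brightness in both groups. Faint labeling can hide spines, whereas low counts on bright dendrites point toward the preparation.

Above all, give your filled runners filled controls. Comparing them with your existing perfused rats could make a real benefit of running look like a loss.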